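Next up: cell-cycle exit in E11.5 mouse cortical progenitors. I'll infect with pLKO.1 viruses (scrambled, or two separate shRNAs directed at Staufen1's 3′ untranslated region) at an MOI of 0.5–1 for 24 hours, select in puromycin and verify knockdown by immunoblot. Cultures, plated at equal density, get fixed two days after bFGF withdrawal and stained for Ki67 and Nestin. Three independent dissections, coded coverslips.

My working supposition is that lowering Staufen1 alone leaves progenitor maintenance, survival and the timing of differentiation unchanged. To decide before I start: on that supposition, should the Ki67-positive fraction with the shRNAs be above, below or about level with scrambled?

pLKO.1 expresses a hairpin that is processed into a guide of about 21 nucleotides, and strong silencing needs extensive pairing with the transcript. Puromycin removes uninfected cells, so the scored cultures should consist almost entirely of hairpin-expressing cells, with scrambled going through the same infection and selection. Ki67 marks cells still in cycle, and its frequency falls as progenitors differentiate after bFGF withdrawal.

Could the hairpins also lower Staufen2, whose loss might push progenitors out of cycle early? That would need a close match in its transcript. The paralogues' similarity lies mainly in the sequences encoding their RNA-binding domains, whereas these hairpins target the divergent 3′ untranslated region. Two separate guides both silencing Staufen2 by chance is very unlikely, so this doesn't alter the prediction.

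The Ki67-positive fraction should therefore be about level with scrambled for both shRNAs. If maintenance, survival and differentiation timing are unchanged, cells will leave the cycle at the same pace in all three conditions, and none will be preferentially lost. Ki67 should have dropped from its level in bFGF by a similar amount in each, with similar Nestin-positive fractions too.

I'll compare each hairpin with scrambled within each dissection, treating the three dissections as the replicates, and expect small differences with no consistent direction. With knockdown confirmed on the immunoblot, that outcome would fit Staufen1 being dispensable for normal cell-cycle exit over these two days.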